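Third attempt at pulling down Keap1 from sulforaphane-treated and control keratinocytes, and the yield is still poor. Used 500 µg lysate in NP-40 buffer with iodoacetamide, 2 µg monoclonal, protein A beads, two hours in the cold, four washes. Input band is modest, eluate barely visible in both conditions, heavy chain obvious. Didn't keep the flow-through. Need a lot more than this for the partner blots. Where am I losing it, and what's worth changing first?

My best bet is that most of the Keap1 is never captured. The heavy chain shows that some antibody reaches the beads, but many monoclonals that blot well bind native protein poorly. Check the isotype too, since protein A binds mouse IgG1 weakly and most rat IgG barely at all. I'd first try an IP-validated antibody, using protein G if appropriate. Equally poor recovery in controls argues against sulforaphane being responsible.

Extraction is the next suspect, given the modest input. Keratinocytes leave a substantial pellet in NP-40, and some Keap1 may stay with it. Lyse for 30 minutes on ice in 1% NP-40 with 150 mM NaCl and protease inhibitors, and sonicate briefly before clearing. Iodoacetamide could also mask the epitope on this cysteine-rich protein, so test one sample without it.

Run a small pilot on control lysate, comparing the two antibodies overnight at 4 °C, followed by 25 µL of bead slurry for two hours. Blot equal fractions of input, flow-through, first wash and SDS-solubilized pellet beside the eluate. Keap1 in the flow-through means poor capture, while Keap1 in the pellet means poor extraction. If it's in the wash, use three quick washes with 0.1% NP-40. If it leaves the lysate but appears nowhere, elute harder, with 2x reducing sample buffer at 95 °C for five minutes. Keep the gel samples reduced, since oxidized Keap1 can run well above its usual 60 to 70 kDa.

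Once you see clear depletion, scale to 1 to 2 mg of lysate with about 5 µg of antibody, and include an isotype control. A light-chain-specific secondary will stop the heavy chain from obscuring Keap1. For Nrf2, four hours with 10 µM MG132 improves detection, although it masks stabilization by sulforaphane.

If endogenous capture stays poor, express FLAG-Keap1 at low levels and elute with peptide, or pull down the partner and blot for Keap1.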